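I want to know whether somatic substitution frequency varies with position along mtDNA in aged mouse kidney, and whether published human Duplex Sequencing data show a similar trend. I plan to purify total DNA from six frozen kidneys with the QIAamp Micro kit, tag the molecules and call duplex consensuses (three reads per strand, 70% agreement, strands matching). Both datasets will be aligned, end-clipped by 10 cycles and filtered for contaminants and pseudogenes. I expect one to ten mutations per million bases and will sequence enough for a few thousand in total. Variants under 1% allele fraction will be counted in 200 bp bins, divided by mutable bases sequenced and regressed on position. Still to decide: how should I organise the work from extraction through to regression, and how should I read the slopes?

At one to ten mutations per million bases, could residual errors draw a gradient? A duplex miscall needs matching errors on both strands, which is far rarer than this signal. The main exceptions, end-repair artefacts and nuclear pseudogenes, are covered by clipping and filtering. Remaining errors would have to be both abundant and graded over kilobases, so the plan can go ahead.

Extract and tag each kidney separately, call consensuses, then align, clip and filter both datasets identically. Count each variant once per sample, and tabulate counts and mutable bases by bin and substitution type on a stated reference strand. Fit each species on its own coordinates, treating the major and minor arcs separately and setting the control region aside.

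Report slopes with confidence intervals and as fold change across each arc. Three thousand mutations give roughly 40 per bin, enough to detect a twofold trend in common transitions, although rare transversions will be noisy. A slope clearly different from zero means frequency varies with position, and matching directions in mouse and human support a shared trend.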